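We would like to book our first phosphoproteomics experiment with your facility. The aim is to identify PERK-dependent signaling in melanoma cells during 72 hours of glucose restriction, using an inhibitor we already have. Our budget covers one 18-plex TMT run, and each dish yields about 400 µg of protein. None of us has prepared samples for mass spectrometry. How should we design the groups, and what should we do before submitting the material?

I'd use six groups with three independent biological replicates each: normal glucose, early restriction (around six hours) and 72-hour restriction, each with vehicle or inhibitor. Match the normal-glucose drug exposure to the 72-hour arm. The early point favors signaling close to PERK, while the late one includes adaptation. If only the endpoint matters, use four groups of four, with two spare channels for extra restricted samples.

First run a western pilot to find the lowest dose that suppresses PERK activation throughout, and check viability and protein yield at 72 hours, when starved dishes may give much less. Tell us which inhibitor you have, because GSK2606414 and GSK2656157 also inhibit RIPK1. Include phospho and total IRE1α at both pilot time points, since GSK2606414 can lower late IRE1α phosphorylation in some infected cells, though starved melanoma cells may differ. If it falls, hits at that time could reflect either branch. Plan to confirm key hits by knockdown or with an unrelated inhibitor.

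Your 400 µg should be enough, as 100 to 200 µg per channel is typical. Request a total proteome measurement from the same labeled pool, and have it included in the quote, to distinguish phosphorylation from abundance changes.

Confirm the harvest protocol with us before starting. Usually you would rinse quickly with ice-cold PBS, scrape, snap-freeze the pellets and store them at −80°C. If you lyse them yourselves, include phosphatase inhibitors and check the buffer with us, since Tris interferes with labeling. Balance groups across harvest batches, save material for a confirmatory western, and submit on dry ice with a sample sheet.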